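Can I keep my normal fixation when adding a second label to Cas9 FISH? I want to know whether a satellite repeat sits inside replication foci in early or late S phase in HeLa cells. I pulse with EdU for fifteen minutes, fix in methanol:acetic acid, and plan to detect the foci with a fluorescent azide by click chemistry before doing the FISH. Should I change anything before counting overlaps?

Your foci are marked by EdU, which is covalently built into DNA and stays there during this fixation. Go ahead as planned: fix, click, run FISH and count, with your usual no-EdU control.

Order matters when you immunostain acid-sensitive proteins such as γH2AX, because methanol:acetic acid extracts histones. In that case you would fix in methanol and finish both antibodies before the acid, without crosslinking, and check against methanol-only counts, since labs report mixed results. Your readout needs no histone to be retained, so there is no reason to rearrange it.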